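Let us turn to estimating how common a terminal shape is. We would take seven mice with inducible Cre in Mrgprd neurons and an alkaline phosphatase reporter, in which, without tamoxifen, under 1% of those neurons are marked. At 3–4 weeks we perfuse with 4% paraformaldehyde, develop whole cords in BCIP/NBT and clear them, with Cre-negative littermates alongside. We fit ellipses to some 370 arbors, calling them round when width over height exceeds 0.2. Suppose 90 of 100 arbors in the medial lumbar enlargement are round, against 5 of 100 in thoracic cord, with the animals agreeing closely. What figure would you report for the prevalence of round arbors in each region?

Marking under 1% of neurons might seem to reveal only the dominant shape in each region. However, sparse labelling reduces the number of arbors seen without, in itself, changing their proportions. A shape making up 10% of the population should appear about ten times among 100 arbors, and one making up 5% would be missed entirely less than 1% of the time. The counts already show minority shapes in both regions, with ten non-round lumbar arbors and five round thoracic ones. Sparseness also helps, because it separates arbors enough for their outlines to be measured.

A different concern is that recombination without tamoxifen may favour neurons expressing the most Cre. This matters only if expression also tracks arbor shape within a region. To turn a true even mixture into these counts, round arbors would have to be labelled nine times more readily in lumbar cord and nineteen times less readily in thoracic cord. A modest bias is possible, but nothing suggests such a reversal. Even a twofold preference for round arbors would move the true figures only to about 82% and 3%.

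Fixation and clearing shrink tissue, but uniform shrinkage leaves a width-to-height ratio unchanged. Slightly uneven shrinkage would reclassify only arbors close to the 0.2 cutoff and could not plausibly create an 85-point regional difference.

The figures to report are therefore about 90% round in the medial lumbar enlargement and about 5% in thoracic cord, with approximate 95% intervals of 83–94% and 2–11%. Close agreement among the seven mice makes pooling reasonable. The denominator is the 100 arbors scored in each region, and the result should be described as prevalence among labelled Mrgprd arbors at 3–4 weeks, with round defined as a ratio above 0.2. It shows strong regional enrichment, with a small minority of the other shape in each region.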